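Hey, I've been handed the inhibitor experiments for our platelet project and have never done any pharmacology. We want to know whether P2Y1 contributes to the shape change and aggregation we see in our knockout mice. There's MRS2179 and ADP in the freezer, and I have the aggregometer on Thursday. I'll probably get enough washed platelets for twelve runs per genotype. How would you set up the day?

I'd run three ADP concentrations (1, 3 and 10 µM), each with vehicle or MRS2179, in duplicate. That makes twelve runs per genotype. Use 30 µM MRS2179, since ADP competes with it, and keep each addition to about 1% of the cuvette volume.

Washed platelets easily lose their ADP response, so wash with prostacyclin and apyrase, then rest them for 30 minutes at 37°C in Tyrode's with albumin, 2 mM calcium and 0.02 U/mL apyrase. Match genotypes at about 200,000 platelets/µL. Check before Thursday that you have fibrinogen, as you'll need about 0.3 mg/mL for aggregation.

Blank against buffer and stir at 1,000 rpm at 37°C. Add fibrinogen and inhibitor or vehicle, wait two minutes, then add ADP and record for six minutes. Start with wild type, vehicle and 10 µM ADP. If that's flat, try fresh ADP and another 15 minutes of rest. Alternate genotypes and finish one full set before the duplicates, because responses fade.

MRS2179 should abolish the initial dip in transmission (shape change) and strongly reduce aggregation if P2Y1 contributes. If the dip survives, spend a duplicate on 100 µM. Compare each trace with its own genotype's vehicle, and repeat on at least three independent preparations before claiming a difference.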